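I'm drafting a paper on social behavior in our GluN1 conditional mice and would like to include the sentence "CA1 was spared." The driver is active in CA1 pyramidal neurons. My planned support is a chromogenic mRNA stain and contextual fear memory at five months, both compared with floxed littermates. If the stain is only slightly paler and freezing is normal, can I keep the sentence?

Not yet. One line's adult CA1 passes both tests while about half its pyramidal neurons lack detectable spontaneous NMDA currents. Treat slight pallor as possibly substantial deletion. I'd score cells blind in several five-month-old mutants and floxed littermates, though this scoring awaits independent single-cell validation. In magnesium-free solution, positive cells keep slow, D-AP5-sensitive events after NBQX, and negative cells fall silent. Claim receptor loss only if negatives also show evoked AMPA responses without the controls' NMDA response. If many mutant cells are negative and controls positive, replace your sentence with that fraction and its confidence interval.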